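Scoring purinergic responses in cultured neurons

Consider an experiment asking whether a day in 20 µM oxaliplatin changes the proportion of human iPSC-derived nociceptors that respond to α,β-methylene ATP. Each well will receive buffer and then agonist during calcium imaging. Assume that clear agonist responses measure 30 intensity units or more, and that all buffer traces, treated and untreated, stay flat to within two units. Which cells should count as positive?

Use each well's buffer mean plus three standard deviations. This rule becomes misleading when buffer evokes real calcium transients, which this oxaliplatin exposure can cause. The cutoff then rises, and weaker agonist responses go uncounted. Capping it and reporting buffer responders separately is a practical answer in that case, although its benefit is unquantified.

In this example, the buffer traces are flat in both groups. Every cutoff will be only a few units, so a ceiling set above the noise would change nothing. Score the cells against the ordinary cutoff.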